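It seems safe to assume that phage recovered from acid-washed mammalian cells had been inside them. Yet some remain attached to a surface sugar and inflate uptake. Adding that sugar in soluble form helps to dislodge them.

Similarly, a PCR-positive tsetse fly seems infected, but may merely have swallowed parasite DNA. Testing heads, where residue reportedly clears sooner, should reduce the error. In both cases, everything recovered is presumed to have been incorporated.

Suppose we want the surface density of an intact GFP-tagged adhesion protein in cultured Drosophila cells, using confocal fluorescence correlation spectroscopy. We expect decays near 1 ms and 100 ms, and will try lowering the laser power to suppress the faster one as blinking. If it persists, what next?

We too are gathering from a region larger than our target, which invites false membership. Protein beneath the surface would be our adherent phage or swallowed DNA, pushing the density upward. We can neither wash nor dissect it away.

Adrenergic receptors on intracellular membranes can generate a millisecond decay by diffusion, with no liberated GFP. To learn whether this protein does so, enlarge the observation volume by doubling the pinhole diameter. A photophysical time should hardly change. If the decay shifts later, fit slow 2D and fast 3D diffusion together, multiplied by microsecond photophysics, and exclude the fast component from the surface estimate.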